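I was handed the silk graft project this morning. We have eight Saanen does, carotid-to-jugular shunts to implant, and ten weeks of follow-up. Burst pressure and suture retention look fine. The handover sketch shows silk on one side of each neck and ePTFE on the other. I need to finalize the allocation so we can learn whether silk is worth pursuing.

What drains the head if both jugulars narrow? Either material can stenose its outflow within roughly a month, so this sketch risks brain edema and losing does. I'll give each doe one graft and spare her other jugular, randomizing four to each material with sides balanced. That buys feasibility only.

Reports are sparse and conflicting, so I'll check for myself by imaging both veins weekly. If both tighten, my first worry is her brain, and I'll call the vet promptly, even if she is bright and the graft flows well.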